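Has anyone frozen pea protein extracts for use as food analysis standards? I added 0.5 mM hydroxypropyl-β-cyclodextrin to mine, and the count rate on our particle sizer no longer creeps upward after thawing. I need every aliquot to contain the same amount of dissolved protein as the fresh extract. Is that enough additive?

You can't tell yet. Protein may have clumped in the freezer, and clumps that stop growing give a stable count rate. Doses that small help some proteins and leave others almost entirely precipitated.

Centrifuge a thawed aliquot hard and calculate its loss, 1 − A/A₀, where A is the supernatant's protein absorbance and A₀ is that of clarified, never-frozen extract. Repeat from below your present dose up to roughly 100 mM, and try sorbitol too. Use whichever condition brings loss to zero. It may not be the one your sizer favours.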